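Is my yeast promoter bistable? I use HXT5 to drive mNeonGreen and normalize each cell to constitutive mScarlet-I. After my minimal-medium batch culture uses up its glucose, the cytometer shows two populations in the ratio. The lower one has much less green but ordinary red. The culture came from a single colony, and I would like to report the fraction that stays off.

Suspect acidification first. Glucose exhaustion makes some yeast cells strongly acidic, which dims mNeonGreen but largely spares mScarlet-I, despite their similar commonly quoted pKa values. Identical promoter activity can thus produce two ratio peaks.

Rebuild and revalidate the reporter with mScarlet-I, then divide red height by forward-scatter height in single, unbudded cells. Simply reversing the colors would make acidic cells read high. Check constitutive strains under the same conditions: green may split, but red should track scatter and red/scatter should remain unimodal. Count an off fraction only if your rebuilt reporter still splits.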